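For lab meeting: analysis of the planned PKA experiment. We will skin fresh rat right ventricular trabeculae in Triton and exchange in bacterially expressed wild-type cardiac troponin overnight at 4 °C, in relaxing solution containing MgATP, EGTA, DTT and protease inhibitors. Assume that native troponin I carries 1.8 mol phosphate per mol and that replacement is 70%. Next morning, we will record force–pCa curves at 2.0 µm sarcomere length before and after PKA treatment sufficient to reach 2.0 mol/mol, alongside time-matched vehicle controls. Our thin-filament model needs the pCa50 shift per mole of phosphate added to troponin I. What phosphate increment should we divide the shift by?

Your recombinant troponin leaves the bacteria unphosphorylated. If exchange did nothing except replace 70% of the native protein, the remaining 30% would contribute 0.3 × 1.8 = 0.54 mol/mol, and PKA would add 2.0 − 0.54 = 1.46 mol/mol. That calculation assumes that neither pool gains or loses phosphate overnight.

Your troponin, however, spends that night in a fresh cardiac lattice supplied with MgATP. Triton removes membranes and most soluble enzymes, but some kinase and phosphatase activity remains bound to the myofilaments, including anchored PKA. EGTA suppresses calcium-dependent enzymes, but PKA needs no calcium. The cold slows catalysis, though it cannot be assumed to prevent it over so many hours. The incoming troponin I could therefore be partly phosphorylated by morning. Conversely, your solution has no phosphatase inhibitors, so the native pool could lose phosphate. Proteolysis and oxidation are lesser concerns, given the protease inhibitors and DTT.

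I cannot predict the net change from the recipe, but its possible effects are lopsided. Complete dephosphorylation would raise the increment only to 2.0. If, for illustration, half the recombinant sites became phosphorylated, the baseline would be 0.54 + 0.70 = 1.24 and the increment 0.76, so dividing by 1.46 would understate the shift per phosphate almost twofold. Your vehicle controls correct for rundown during the measurements, but they have undergone the same overnight incubation, and their force curves cannot reveal the starting phosphorylation. Knowing the endpoint does not recover it either.

Using 1.46 therefore risks a substantial systematic error in your model. Divide the vehicle-corrected shift by 2.0 minus the measured post-exchange phosphorylation. You can obtain that baseline by quenching the vehicle trabeculae after their force measurements and resolving the unphosphorylated, monophosphorylated and bisphosphorylated troponin I on a Phos-tag blot, with the PKA-treated trabeculae run alongside.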